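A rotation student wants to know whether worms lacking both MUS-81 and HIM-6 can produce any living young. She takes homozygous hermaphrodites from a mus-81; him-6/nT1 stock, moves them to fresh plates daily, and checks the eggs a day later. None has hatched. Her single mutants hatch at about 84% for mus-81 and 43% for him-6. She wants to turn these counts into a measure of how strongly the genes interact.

Every mother she scored descends from an nT1 carrier, so genotype and stock history are confounded.

Write the observed hatch fraction as V = a × b × I × R. Here a and b are the single-mutant viabilities, I is the interaction, and R represents any effect of the derivation route. Independence predicts 0.84 × 0.43, or about 0.36. Dividing V by 0.36 yields I × R, so a zero cannot be assigned to I. Extra eggs reduce sampling error but leave R untouched.

To separate the factors, she must change the route. She should build mus-81/hT2; him-6 from well-outcrossed alleles and score eggs from non-green daughters of green mothers. Viability should be around 0.15–0.20, making I roughly one half if R is near one.

That assumption needs checking, since hT2 is not proven neutral, background may matter, and R has no known mechanism. A genotyped line that propagates without a balancer shows that I exceeds zero, and agreement from a second allele argues against a suppressor. She should report both routes and favor the one passing those tests.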